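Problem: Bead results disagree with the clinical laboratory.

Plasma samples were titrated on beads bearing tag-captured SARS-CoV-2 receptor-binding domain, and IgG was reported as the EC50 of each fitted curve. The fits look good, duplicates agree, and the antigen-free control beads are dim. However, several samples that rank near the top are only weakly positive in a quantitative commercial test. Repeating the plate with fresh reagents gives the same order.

Likely cause: The samples have different plateaus. These can lie orders of magnitude apart, and because EC50 is measured against each curve's own maximum, it flatters samples whose maximum is low.

Check: Turn off normalisation and display all curves on the same axes. Curves that flatten at different heights have not hit a common ceiling, so their upper readings remain informative.

Remedy: Reanalyse the existing data without imposing a shared Top. Subtract the control-bead signal and integrate each curve across one fixed log-dilution interval. Also calculate log(antigen-bead signal / control-bead signal) at 1/100, even if that point looks saturated. Plot both against the commercial values and compare Spearman correlations. If the single dilution performs equally well, adopt it for routine ranking, keeping a titrated positive pool on each plate.

If the problem persists: Dilute strong samples further if they converge on one bead or detector limit. If all curves share a plateau, EC50 is reasonable and the fault probably lies elsewhere. This remedy has not been widely tested across platforms, so let your own comparison decide.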